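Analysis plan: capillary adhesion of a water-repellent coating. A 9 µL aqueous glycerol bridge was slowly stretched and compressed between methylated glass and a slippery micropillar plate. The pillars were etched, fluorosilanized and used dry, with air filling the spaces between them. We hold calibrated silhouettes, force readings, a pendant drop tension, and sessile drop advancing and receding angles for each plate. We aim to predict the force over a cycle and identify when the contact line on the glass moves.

The pillars hold air, so this slippery plate has no lubricant to pass along the bridge. An oil-infused plate would need more care, because its oil can cloak the liquid, reach the opposite solid and form a pinning ridge that widens the angle range and erases the plateaus. With no oil present, the ordinary analysis applies.

1. We will extract the contact radius R and angle θ at both plates in every frame.
2. We will treat the glass contact line as pinned while θ lies between its dry receding and advancing values. On reaching either limit, it will slide at that angle.
3. We will treat the pillar plate likewise, using its own limits.
4. We will calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), where γ is the measured tension of the clean liquid and R₁ and R₂ are the signed principal curvature radii at the plate.
5. We will compare this force with the sensor readings, and report the gaps at which sliding starts in each direction.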